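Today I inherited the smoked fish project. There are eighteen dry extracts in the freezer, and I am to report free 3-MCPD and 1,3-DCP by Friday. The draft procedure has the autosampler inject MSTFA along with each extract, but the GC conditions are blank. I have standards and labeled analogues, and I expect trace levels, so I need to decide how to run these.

The natural first move is to copy our usual 250 °C inlet. But MSTFA boils at about 130 °C and would probably vanish before reacting fully, so I'll begin at 100 °C. Even that should give me under half the response of a vial-derivatized standard. If the inlet can ramp, I'll use 60 to 250 °C at 2 °C/s, splitless for 120 seconds, hoping for half to four-fifths. Since reports from other labs disagree, I'll first check raw areas and repeatability above and below 100 °C.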